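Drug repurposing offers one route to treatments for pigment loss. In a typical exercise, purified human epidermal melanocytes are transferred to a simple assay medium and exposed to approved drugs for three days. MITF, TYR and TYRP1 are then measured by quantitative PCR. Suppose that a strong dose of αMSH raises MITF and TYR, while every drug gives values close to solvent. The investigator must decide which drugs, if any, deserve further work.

These data address only whether a drug acts by itself. Purifying melanocytes removes the keratinocytes that normally provide αMSH, leaving a drug that amplifies this hormone with nothing to amplify. The positive control cannot expose the gap, since it brings its own signal.

The remedy is to restore a trace of hormone before discarding any drug. Titrate αMSH, for example from 0.02 to 20 nM, and select the highest concentration that leaves transcripts, tyrosinase activity and melanin at baseline. Stronger stimulation could conceal an effect. Then compare solvent, drug, low αMSH, and drug plus low αMSH. Express the combination relative to low αMSH as 2^(−ΔΔCt), and test the drug-by-hormone interaction by two-way ANOVA on ΔCt. A drug active only in combination is called a potentiator, and should be confirmed by enzyme and melanin assays.

Support for this approach is narrow and comes from mouse B16F10 cells, where 0.2 nM is a reasonable first guess. Its value in human cells must be checked directly, with a fresh titration for each donor.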